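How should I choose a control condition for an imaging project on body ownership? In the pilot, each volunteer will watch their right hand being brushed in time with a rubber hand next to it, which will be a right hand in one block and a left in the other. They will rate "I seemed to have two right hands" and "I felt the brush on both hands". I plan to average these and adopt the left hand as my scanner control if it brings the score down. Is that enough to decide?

Base the decision on the ownership answer alone. A left rubber hand lowers ownership, but people go on reporting touch on both hands. Your average would mix a rating that falls with one that stays high, so you could miss the drop and discard a good control.

Subtract each volunteer's left-hand ownership rating from their right-hand one, and run a paired test as your primary analysis. Report touch separately. If ownership is lower with the left hand, take that control into the scanner, however high its touch ratings are.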